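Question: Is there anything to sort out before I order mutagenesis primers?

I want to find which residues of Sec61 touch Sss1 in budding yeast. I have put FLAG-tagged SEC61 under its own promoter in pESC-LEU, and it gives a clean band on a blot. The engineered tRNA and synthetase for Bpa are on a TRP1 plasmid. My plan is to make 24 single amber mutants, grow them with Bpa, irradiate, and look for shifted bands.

Best answer: Yes, fix the parent plasmid, or all 24 mutants will inherit a problem. The LEU2 region of pESC-LEU includes a leucine tRNA gene, tRNA3-Leu, which is reported to reduce Bpa incorporation greatly. You could miss real Sss1 contacts, and your clean band cannot warn you because that construct has no internal amber codon.

Your map may omit the gene, so look in the sequence. It starts 463 nucleotides before the LEU2 start codon. Check that HpaI and SfoI cut only within it, remembering your insert. Then digest with both, purify the backbone, and religate the blunt ends. If either cuts elsewhere, delete the gene by inverse PCR, sparing the LEU2 promoter. Sequence the junction and confirm growth without leucine.

Next, try a few mutants with and without 0.5 mM Bpa. Trust negative sites only once a known contact gives a shift requiring both Bpa and UV.

The evidence for interference is qualitative and the mechanism is unsettled. You can measure the effect by putting one amber allele on both backbones.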